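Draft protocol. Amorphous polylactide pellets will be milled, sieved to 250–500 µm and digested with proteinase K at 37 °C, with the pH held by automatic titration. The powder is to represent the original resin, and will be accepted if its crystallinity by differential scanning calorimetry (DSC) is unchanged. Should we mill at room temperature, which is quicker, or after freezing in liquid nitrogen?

Comments. Acidification by lactic acid is the obvious concern, but the titrator takes care of that.

My concern is that a forceful preparation step is being approved on a single property. Working a solid can alter how its disordered chains are held without making crystals, so a changed material can pass. In PET, grinding can turn the readily digested mobile amorphous fraction into a more resistant rigid amorphous fraction, probably through frictional heat. For polylactide this is only a suspicion, but if it holds, warm milling would make your resin seem less degradable than it is.

Choose freezing, and compare both amorphous fractions as well as crystallinity. Only mobile material contributes to the heat-capacity step at the glass transition, so the step's height reveals a loss.

1. Save unground pellets, and keep the rest cold throughout milling.
2. Dry both at room temperature, and scan triplicate 5–10 mg samples at 10 °C/min, with heat capacity calibrated.
3. Divide the first-heating step by that of fully amorphous polylactide to get the mobile fraction. Subtract this and crystallinity from one to get the rigid fraction.
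4. Accept the powder only if all three match the pellets within measurement uncertainty.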